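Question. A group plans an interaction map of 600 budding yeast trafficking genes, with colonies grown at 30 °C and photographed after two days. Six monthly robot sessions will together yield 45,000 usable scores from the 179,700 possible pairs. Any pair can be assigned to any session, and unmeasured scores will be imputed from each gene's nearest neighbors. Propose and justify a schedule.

Model answer. The schedule depends on which pairs are chosen, because a minority of the table has to reveal which rows are alike. Likeness can be assessed only in columns observed for both rows. When observations fall independently, such coincidences become scarce faster than the observations themselves, and chance matches probably begin to displace true ones.

Here coverage is 25%. A fresh random batch each month would eventually give each gene about 150 scores, yet two genes would share only about 600 × 0.25², or 38, partners. The group could finish on time with a map whose missing scores had been borrowed from the wrong genes.

At 50% coverage or less, crossing a random panel against every gene can give better predictions for the same effort. This has not held in every laboratory, so the schedule should begin at the computer: repeatedly hide 75% of a comparable dense map under each design, and compare recovery of the hidden scores.

If that favors the panel, draw 78 genes at random. Their complete profiles require 78 × 522 + 78 × 77/2 = 43,719 pairs, and roughly double the shared partners. Use the other 1,281 on random pairs among non-panel genes, kept out of neighbor ranking and model fitting, to measure accuracy. Each session should then carry a sixth of the panel crosses and a sixth of these validation crosses.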